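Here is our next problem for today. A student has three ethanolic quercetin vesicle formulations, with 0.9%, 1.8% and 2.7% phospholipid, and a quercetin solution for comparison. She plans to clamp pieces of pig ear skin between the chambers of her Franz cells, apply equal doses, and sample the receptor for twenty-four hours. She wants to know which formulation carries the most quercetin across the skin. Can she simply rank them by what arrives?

Some of you will be uneasy about that 2.7% formulation, so let's recall when it causes trouble. In a release test, you put a synthetic filter under the vesicles and hope it contributes very little. With quercetin, a formulation that rich comes through nylon at about a third of its rate through PTFE, even though the solution crosses both about equally fast. Your ranking then depends on which filter you bought.

Now, what is between her chambers? It's skin. The drug meets neither nylon nor PTFE on its way across. And if skin lets one formulation deliver more than another, that is the very thing she set out to measure. Running two filters would answer a different question.

So she does the ordinary experiment. She checks each piece for integrity, spreads the skin from each animal across the treatments, runs replicates and maintains sink conditions. She plots cumulative amount per square centimetre and compares fluxes and twenty-four-hour totals against their scatter. Yes, she should go ahead and rank them by what crosses the skin.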